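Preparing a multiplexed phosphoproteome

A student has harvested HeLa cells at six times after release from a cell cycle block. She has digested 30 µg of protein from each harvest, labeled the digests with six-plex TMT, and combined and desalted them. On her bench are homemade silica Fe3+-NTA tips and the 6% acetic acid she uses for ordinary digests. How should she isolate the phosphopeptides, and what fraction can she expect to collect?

Her most important decision is to weaken the loading acid. Although TMT does not modify phosphate groups, labeled phosphopeptides are retained less well under conventional conditions, on TiO2 as well as Fe3+-NTA. Dilute acid improves their capture on Fe3+-NTA, possibly by competing less for the metal, although that explanation is unproven.

She should make 250 µL of glacial acetic acid up to 50 mL with water, omitting acetonitrile. This 0.5% solution, close to pH 3, both conditions the tip and carries the sample. After loading, she washes with 1% trifluoroacetic acid in 80% acetonitrile, returns to 0.5% acetic acid, elutes with 200 mM ammonium dihydrogen phosphate and desalts.

The fraction collected has to be measured on labeled peptides. Neither purity nor steady reporter ratios can supply it, as both can survive heavy losses. She therefore keeps the flow-through and washes, dries and desalts them, and repeats the enrichment. For a peptide with area E in the first eluate and F in the second, recovery is roughly E/(E+F). Molecules that never bind make the true value lower.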